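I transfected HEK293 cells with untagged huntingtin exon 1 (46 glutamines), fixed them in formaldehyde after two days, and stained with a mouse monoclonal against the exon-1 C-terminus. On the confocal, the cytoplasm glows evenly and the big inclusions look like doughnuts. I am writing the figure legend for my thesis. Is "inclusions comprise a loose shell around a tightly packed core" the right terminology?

Best answer: All your doughnuts come from one C-terminal clone, and such antibodies tend to label diffuse protein and rims. An antibody against the pure proline repeats can fill the very same inclusions, so your images do not establish tight packing.

Before writing that legend, co-stain with your monoclonal and a proline-repeat antibody from another host species. Skip epitope retrieval, which could alter the difference you are looking for, and include untransfected cells. Draw line profiles through inclusion centers in both channels. Score every inclusion visible in either channel as ringed, filled or unlabeled for each antibody.

If the new antibody fills the holes, IgG can evidently get in, and you can write that rim and interior differ in epitope availability. If it fails, try other clones, since even those sharing an epitope behave differently. Rings with all of them would leave penetration, masking and epitope loss unresolved.

If you cannot stain again, write: "The C-terminal epitope was detected at inclusion rims. This pattern depends on the clone and establishes neither an empty nor an impermeable core."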